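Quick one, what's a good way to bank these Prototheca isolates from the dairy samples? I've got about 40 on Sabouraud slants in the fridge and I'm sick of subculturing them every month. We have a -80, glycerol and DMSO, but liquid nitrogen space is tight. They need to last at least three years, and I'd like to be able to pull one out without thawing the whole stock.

Bank them at -80°C in glycerol, on cryobeads so you can pick out one bead without thawing the vial. That should cover three years without liquid nitrogen.

Streak each isolate for purity and grow it on fresh Sabouraud agar for 48 to 72 hours at about 30°C. Make a thick, milky suspension in Sabouraud broth with 15 to 20% glycerol, add it to sterile beads, mix, and draw off the excess liquid. Commercial bead vials come with their own cryoprotectant. Cool at roughly 1°C per minute in a freezing container, and make a working vial and an untouched master, ideally in separate freezers.

To recover one, keep the vial on dry ice, roll a bead across Sabouraud agar and allow up to five days. Plain 1 mL glycerol stocks are a cheaper option, as you can scrape the frozen surface with a sterile loop.

Revive every isolate after a couple of weeks before discarding its slant, then spot-check a few yearly. For any that recover poorly, try 5 to 10% DMSO in single-use aliquots, thawed quickly at 37°C. Save your nitrogen space for irreplaceable strains.

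Prototheca can infect people, so make the suspensions in a biosafety cabinet. Freeze from the oldest viable slants if you still have them, since they've had the fewest passages.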